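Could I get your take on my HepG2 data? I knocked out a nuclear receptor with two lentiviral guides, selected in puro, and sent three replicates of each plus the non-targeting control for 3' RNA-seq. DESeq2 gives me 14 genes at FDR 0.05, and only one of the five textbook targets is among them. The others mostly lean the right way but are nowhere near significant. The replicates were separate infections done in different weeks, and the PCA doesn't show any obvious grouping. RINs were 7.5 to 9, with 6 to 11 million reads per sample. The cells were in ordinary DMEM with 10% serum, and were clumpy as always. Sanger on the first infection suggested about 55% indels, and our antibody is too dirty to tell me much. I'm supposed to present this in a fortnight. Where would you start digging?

I'd start with the editing, because my best bet is that cells with working receptor are diluting a real effect. With 55% indels, about a third of them in frame, perhaps only 15 to 35% of cells are true nulls. Run Sanger with ICE or TIDE on all six pools, using leftover cells or DNA, and look at the frameshift fraction. Normal receptor mRNA wouldn't rule out a knockout.

Next, the receptor may be barely active in ordinary medium, leaving little expression to lose. If it has an agonist, treat control and knockout pools with that or vehicle for 6 to 24 hours, then run qPCR on your five targets. Use charcoal-stripped serum if serum supplies the ligand. Strong induction that is only partly blunted in the pools points to incomplete knockout, while a large gap appearing only with agonist points to your conditions. If controls don't respond, check the receptor's counts, since HepG2 expresses some, notably CAR and PXR, poorly.

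Week-to-week variation may also be costing you power. Today, rerun DESeq2 with the design ~ week + condition, first for each guide and then with both as knockout. Check whether their fold changes agree, remembering that shared controls create some correlation, and run GSEA on the Wald statistic with a published target set. Your RINs and depth are adequate, so I wouldn't resequence.

If you harvested a week or more after infection, an earlier response could have faded as knockouts compensated or were outgrown. That doesn't happen in every system, so check your targets by qPCR at about days 5 and 10 after fresh editing before choosing the next harvest day.

For the repeat, aim for over 80% frameshifts, for example by electroporating Cas9 RNPs with two or three guides in one early exon. Dissociate with Accutase and strain first, since clumps hamper delivery and selection. Sequence four replicates with and without agonist. If editing stays low, use siRNA or several verified clones.

The reanalysis, genotyping and qPCR fit into a fortnight, but new RNA-seq probably won't, so order the agonist and get cells growing now. I'd present this as a pilot with partial editing, showing the five targets' fold changes with confidence intervals.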